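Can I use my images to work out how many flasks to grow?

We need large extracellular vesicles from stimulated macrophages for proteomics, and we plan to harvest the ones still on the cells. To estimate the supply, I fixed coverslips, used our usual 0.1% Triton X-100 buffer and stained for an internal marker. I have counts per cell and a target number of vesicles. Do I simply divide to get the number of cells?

Best answer: That could greatly overestimate the cells you need, because your buffer probably removed most vesicles before you counted. They can detach from fixed macrophages at a mere 0.01% SDS plus 0.004% Triton. Stain new coverslips after 8 minutes at room temperature in 0.0015% SDS and 0.0006% Triton in PBS, with one very gentle wash. Even this can cost about half the vesicles. That is only a rough guide, so measure the surviving fraction using brightfield counts at fixation and after staining. Then size your culture, allowing separately for harvesting losses.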